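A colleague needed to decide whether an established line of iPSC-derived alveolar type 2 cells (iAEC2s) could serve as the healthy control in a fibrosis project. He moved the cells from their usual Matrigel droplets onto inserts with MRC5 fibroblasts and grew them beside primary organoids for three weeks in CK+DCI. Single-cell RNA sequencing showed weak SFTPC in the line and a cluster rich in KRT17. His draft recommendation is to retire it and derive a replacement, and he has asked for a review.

These data cannot justify retiring the line, because the culture conditions could have produced both findings. Primary cells need fibroblasts in CK+DCI, but MRC5 cells can suppress SFTPC in iAEC2s and induce a KRT17-positive transitional subset within seven days. Three weeks is also about three times what iAEC2s need to reach confluence, and extended culture raises KRT8 and KRT17.

Repeat the assessment with the iAEC2s feeder-free. Start primary cocultures 21 days before capture. With seven days remaining, plate iAEC2s alone in Matrigel at 400 cells/µL, adding feeder-free inserts to control for format. Use CK+DCI throughout and collect everything together at similar confluence, including uncultured cells from the same primary donors. Avoid gating on an SFTPC reporter, which would conceal real drift.

The feeder effect is documented for just one iPSC line, fibroblast line and medium, so add a separate seven-day coculture to test it here. If the abnormal cluster appears only with fibroblasts, it is no reason to replace the line. The recommendation should acknowledge that the benchmark groups differ in feeders and culture time.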